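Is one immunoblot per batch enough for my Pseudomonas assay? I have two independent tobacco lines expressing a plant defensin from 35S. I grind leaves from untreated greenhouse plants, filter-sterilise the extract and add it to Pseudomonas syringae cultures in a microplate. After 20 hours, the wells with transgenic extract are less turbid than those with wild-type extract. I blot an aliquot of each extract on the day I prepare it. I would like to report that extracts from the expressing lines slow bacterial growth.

The output of a 35S construct depends on the state of the living cells that carry it. When a leaf is infiltrated with Pseudomonas, that output may go down, stay the same or go up within about a day. Infection may also switch on the native gene and remove the transgenic plant's transcript advantage. Reports conflict, and the cause of the disagreement is unknown, so people who infect leaves should check their own lines against infected controls whenever they score a phenotype.

Your bacteria meet only a filtered extract of untreated leaves. There are no living plant cells in the wells, so there is no transgene expression for them to alter and no native gene to induce. Your blot measures the material that you actually added, and one per batch is appropriate.

Carry on with the standard procedure.

1. Prepare several independent extracts from each line and from wild type, using comparable leaves and the same buffer.
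2. Adjust them to the same total protein concentration after filtration.
3. Blot an aliquot of each finished extract, with equal loading and an unsaturated exposure.
4. Add equal volumes to wells with the same starting bacterial density. Include bacteria with buffer alone, and extract without bacteria, because leaf extracts can contribute colour and cloudiness.
5. Subtract the matching extract blank from each reading. Then calculate relative growth as corrected turbidity with transgenic extract divided by corrected turbidity with wild-type extract.
6. Average replicate wells and treat the independent extracts as your biological replicates.

If the reduction is consistent for both lines, your proposed sentence is justified. Keep it worded as a result about extracts, since they contain many things besides the defensin, and show the batch blots beside the growth data.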